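To compare bacterial promoters between laboratories, people express each one's output relative to an agreed reference promoter. But give that reference the regulator LuxR and its inducer, just as you gave your sample, and its output can sink. Nobody knows how. Your promoter now gets credit for strength it doesn't have.

Now take human cells given extra copies of a scarce threonine transfer RNA. You measure a gene's response against a GFP control, but GFP can climb too, possibly because the transfer RNA reads more codons than expected. This time the response gets understated.

In both cases the experiment has acted on its own measuring stick. Keep that in mind for this problem.

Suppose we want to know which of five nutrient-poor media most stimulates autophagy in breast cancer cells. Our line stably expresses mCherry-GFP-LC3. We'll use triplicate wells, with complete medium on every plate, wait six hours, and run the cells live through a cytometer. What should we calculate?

Green is our response, since lysosomal acid switches it off. Red survives acid, so you'll want it as your measuring stick. But it's sitting in a lysosome, being digested. By six hours it can have dropped nearly as much as green, and, as with the transfer RNA, matching changes cancel. You could even award first place to a medium that delivers LC3 and fails to degrade it. Labs don't all find this, so check both channels over time in your own line.

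Then calculate two numbers. Put cells expressing mCherry-GFP without LC3 through all the same media. For each colour, find the fraction remaining relative to complete medium, divide the LC3 line's fraction by the control line's, and subtract from one. The green score is autolysosome formation, and the red is degradation. Rank by green, and use red to judge whether the flux runs to completion.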